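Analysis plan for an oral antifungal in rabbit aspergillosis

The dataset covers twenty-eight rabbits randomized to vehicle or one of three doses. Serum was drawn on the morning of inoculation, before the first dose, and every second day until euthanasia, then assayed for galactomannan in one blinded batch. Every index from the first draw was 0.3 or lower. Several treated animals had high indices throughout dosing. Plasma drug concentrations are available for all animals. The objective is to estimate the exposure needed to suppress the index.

High profiles are uninterpretable when a rabbit was already strongly positive before infection. Here all animals were below 0.5 at that point, so none will be excluded for background, and later elevations will be analyzed as responses to infection and treatment.

A linked pharmacokinetic-pharmacodynamic model will provide individual exposure (X), final index, and area under the index curve. Each response will be fitted to E = E0 − Emax × X^H/(X50^H + X^H), estimating the untreated response (E0), maximal reduction (Emax), half-maximal exposure (X50), and slope (H) from all twenty-eight rabbits.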